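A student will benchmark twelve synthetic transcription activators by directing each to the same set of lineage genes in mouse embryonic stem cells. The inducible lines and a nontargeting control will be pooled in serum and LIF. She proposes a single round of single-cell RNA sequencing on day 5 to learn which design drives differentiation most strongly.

**What could day 5 hide?**
It could hide the best activators. Potent transcription factors often act within a day in these cultures, and some then dwindle. If differentiation itself causes that loss, effective synthetic activators should suffer too.

**What should she check?**
She should compare two or three strong designs and one weak design, induced and uninduced, measuring live counts and pluripotency and lineage markers at 24 and 72 hours.

**When should she harvest?**
Given shifted markers at 24 hours and lagging strong lines at 72, she should harvest mainly on day 1, adding a later sample for slower designs. Otherwise, she should keep day 5.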